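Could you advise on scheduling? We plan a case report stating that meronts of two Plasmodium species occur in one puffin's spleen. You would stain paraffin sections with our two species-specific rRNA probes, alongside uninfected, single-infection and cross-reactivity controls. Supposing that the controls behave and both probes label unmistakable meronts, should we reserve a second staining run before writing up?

Two probes on a mixed infection always make us ask whether they find their targets equally well, because a poorly detected member looks rarer than it is. Species probes can overlook meronts in co-infected tissue even with sound controls. For a claim about which parasite predominates, we would need an adjacent genus-stained section and would leave any shortfall unassigned.

Your statement, though, is only that both are there. Either probe may well miss some meronts, but finding those could never remove the ones already specifically labelled. With the result you describe, one run is enough. Book that run, photograph the labelled meronts and controls, and report both species as detected.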